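Sequence typing is meant to confirm that bacteria recovered from a mouse are the strain it was given. For Staphylococcus aureus it examines just seven genes, and strains already living in purchased mice can match. These are counted as successful colonisers unless a finer test is used.

The fly driver 4xhand-GAL4 is meant to silence genes in the heart. Silencing calcium entry genes with it also damages wings, probably through the small pumps that serve them. Wing damage shortens life, so the cost of heart dysfunction is exaggerated.

Both tools select more than their target, and the target is held responsible for the whole result.

Try this exercise.

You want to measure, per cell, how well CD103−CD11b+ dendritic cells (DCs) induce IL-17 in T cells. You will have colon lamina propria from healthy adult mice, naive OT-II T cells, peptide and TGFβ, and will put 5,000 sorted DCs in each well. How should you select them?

The solution starts from the denominator, which depends on a selection rule. If bystanders qualify, their performance is averaged with the target's. The standard CD64−CD24+ gate resembles the seven-gene test, admitting colonic macrophages that lack CD64. These induce Th17 cells poorly, so each well would hold fewer DCs than intended and probably understate their potency.

Unlike clipping a fly's wings, the obvious removal step also takes away part of what you want. The CD14+ cells, about 30% of the gate, include Th17-inducing DCs as well as the macrophages. Keep CD14 out of the dump channel and display it against CD26. Set aside the CD14+CD26− macrophages, and plate CD14+CD26+ and CD14−CD26+ DCs separately, at 5,000 per well.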